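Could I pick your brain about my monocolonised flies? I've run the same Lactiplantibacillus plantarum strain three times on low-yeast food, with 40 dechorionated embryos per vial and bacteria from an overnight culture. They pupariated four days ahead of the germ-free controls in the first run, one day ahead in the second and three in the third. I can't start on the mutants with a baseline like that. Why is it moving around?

I'd suspect the food first. On low yeast, small nutritional differences shift germ-free development by days, while colonised larvae are better buffered. Plot the actual median pupariation day for each group across your runs. Moving germ-free controls point to food or contamination, whereas steady controls with moving colonised flies point to the inoculum.

1. The food may differ between batches. Yeast settles during pouring, and heating and evaporation vary. Reserve one lot each of inactivated yeast and cornmeal, fix the cooking time and final volume, stir while dispensing and use vials within a week. Measure preservatives carefully, since they can inhibit the bacteria.

2. The inoculum may vary. Overnight cultures differ in viability, and leftover MRS is itself food. Grow from a fresh colony for a fixed time, wash in PBS and give a constant dose, such as 10^8 CFU in 100 µL, confirmed by plating. Give controls the same volume of PBS.

3. The controls may have been contaminated, particularly in the one-day run. Plate homogenates from every control vial on MRS and a general medium at the end.

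4. Forty embryos may not give forty larvae. Variable bleach damage changes the food available per survivor, so time the dechorionation, use a three to four hour egg collection and count hatching. Pupal totals from your old runs may already reveal this.

To settle it, test two food batches against two independent cultures on the same day, with five vials per combination and germ-free controls on both foods. Use one embryo pool, shuffle vial positions at 25°C and score twice daily, since daily counts alone can blur the gap by a day.

If the advantage remains small, try roughly 4, 8 and 12 g/L yeast and pick the level giving a clear gap with good survival. Some drift will remain, so run mutants alongside wild type and germ-free controls every time, with vials as replicates and run as a block.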